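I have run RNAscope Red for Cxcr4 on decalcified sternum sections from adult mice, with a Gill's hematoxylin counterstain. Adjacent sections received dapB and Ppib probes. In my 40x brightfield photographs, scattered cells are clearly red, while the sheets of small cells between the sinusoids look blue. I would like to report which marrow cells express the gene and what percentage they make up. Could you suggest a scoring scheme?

Image those same slides through a TRITC/Cy3 filter before you call any cell negative. The red precipitate fluoresces, so you need no new staining. Small marrow cells have thin rims of cytoplasm, and their crowded, dark nuclei conceal dots in transmitted light. Strong expressers remain obvious, so your photographs would probably give too low a percentage.

1. Capture each field in brightfield and then in fluorescence without moving the stage. A widefield microscope with a mercury lamp will do, though confocal imaging may help with overlapping cells.

2. Choose an exposure that shows faint dots, adding a shorter one if bright cells saturate. Photograph dapB at identical settings. Bone and erythrocytes autofluoresce, so distrust diffuse glow and anything also visible in green.

3. Overlay each pair. Draw cell outlines from brightfield and count dots from fluorescence, leaving dots on shared borders unassigned.

4. Use dapB to fix cutoffs for intensity, size and dots per cell, for instance so that under 1% of its cells pass. Record "not detected" only for cells below the fluorescence cutoff, and only if Ppib shows preserved RNA.

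5. Score the same cells in brightfield too. Within each cell class, divide the number positive only in fluorescence by all those positive in fluorescence. This is the fraction brightfield missed. Shift the cutoffs modestly to see whether your conclusions hold.

6. Present paired images with controls, and give percent positive separately from signal strength. The assay is enzymatically amplified, so brightness reflects abundance only roughly. You will need markers to name most lineages.

The evidence for this masking is qualitative and limited to one transcript, and the overlay and cutoff steps are precautions that have not been validated. Step 5 will tell you how much it matters for Cxcr4.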